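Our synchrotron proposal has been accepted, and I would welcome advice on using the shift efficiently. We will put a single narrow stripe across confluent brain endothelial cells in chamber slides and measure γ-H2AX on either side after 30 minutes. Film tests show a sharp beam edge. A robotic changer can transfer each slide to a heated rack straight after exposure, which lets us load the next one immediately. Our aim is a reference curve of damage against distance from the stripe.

Give up some throughput so that your reference slides never ride the changer between exposure and fixation. Neighbouring cells seem to pass on and rebuild the damage signal, helped by messengers that accumulate in the unstirred liquid over the monolayer. A transfer probably dilutes these more than it delivers them to distant cells, so the curve could be too low even millimetres out. Sending unexposed slides through the robot will not reveal the loss, because they have no radiation-triggered relay.

Fit a heated holder at the beam position. Finish all additions first, expose, close the shutter, and leave the stage parked and the medium unchanged for 30 minutes. Fix in the holder.

Interleave these runs with robot-handled slides fixed at the same interval, and give each route its own shams. For both routes, subtract the sham percentage of positive nuclei within a band specified in advance. Parked excess minus robot excess is the handling bias.

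The evidence is slim, and your chambers may mix differently from dishes, so let that comparison decide whether the robot is acceptable. Without it, describe robot-derived curves as probable underestimates.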